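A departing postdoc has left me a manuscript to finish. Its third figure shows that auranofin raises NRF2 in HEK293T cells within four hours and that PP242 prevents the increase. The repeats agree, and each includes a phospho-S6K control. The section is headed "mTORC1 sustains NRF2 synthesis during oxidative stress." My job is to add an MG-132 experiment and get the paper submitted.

What would MG-132 actually tell me? Even if PP242 reduced NRF2 accumulation with the proteasome blocked, I would not know which of the drug's targets was responsible. The phospho-S6K control shows that mTORC1 was off, and the repeats show that the effect is consistent. Neither links the two events.

Nor can I lean on NRF2's short half-life. HEK293T cells can go on inducing it through Torin1, rapamycin or starvation while failing to do so in PP242. This has not been pinned down genetically, and experience varies among labs, so I need our own answer for auranofin.

First, I will lay out ten conditions: vehicle, PP242, Torin1, rapamycin and removal of serum and amino acids, each with or without four hours of auranofin. They will share an incubator and medium depth, so that oxygen differences do not distort induction.

Second, I will get the doses right. Rapamycin can go in at 50 nM, though it leaves too much 4E-BP1 phosphorylation and mTORC2 activity to be decisive. The argument turns on Torin1, my independent active-site inhibitor. Starting from 250 nM, I will titrate it alongside PP242 until phospho-S6K and phospho-4E-BP1 are equally suppressed. Any statement about mTORC2 will also need phospho-AKT Ser473.

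Third, I will divide each NRF2 signal by its loading control, subtract the corresponding no-auranofin value, and test each resulting induction against vehicle across independent experiments.

Fourth, I will revisit the heading. A block by both active-site inhibitors would keep mTOR in play, pending a genetic test. A block confined to PP242 gets described as probably off-target, without ruling out mTOR in other cells or over longer periods.

The requested experiment comes last: 10 μM MG-132 for four hours, with and without PP242. Unimpaired accumulation would count against the synthesis claim as well. I will tell my coauthors today that submission should wait for the Torin1 blots.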